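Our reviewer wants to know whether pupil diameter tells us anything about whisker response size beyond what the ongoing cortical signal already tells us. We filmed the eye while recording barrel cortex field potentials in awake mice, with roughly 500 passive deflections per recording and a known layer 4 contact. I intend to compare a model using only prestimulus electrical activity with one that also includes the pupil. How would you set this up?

Put most of your effort into the electrical baseline. Its usual state measure, 1–5 Hz power over 1–50 Hz power, was developed under anesthesia and ignores faster differences between quiet and active waking. It may miss roughly a third of what the baseline could explain. Because pupil size tracks arousal, it could receive credit for information your electrode already held.

For each recording, withhold 30% of trials. Your targets are two principal component weights describing the first 25 ms of the layer 4 response after subtracting onset voltage. One predictor is mean voltage from −10 to 0 ms minus that from −1000 to −200 ms. The other is the share of 1–50 Hz power falling in an adjustable band during the two prestimulus seconds.

Try several bottom edges beginning at 1 Hz, and top edges from 5 Hz through at least 40 Hz. Stopping around 10 Hz will usually miss the best band. Select by five-fold cross-validation on training data.

Only then add pupil diameter. Report its improvement in withheld variance explained, with a resampling error and the selected band.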